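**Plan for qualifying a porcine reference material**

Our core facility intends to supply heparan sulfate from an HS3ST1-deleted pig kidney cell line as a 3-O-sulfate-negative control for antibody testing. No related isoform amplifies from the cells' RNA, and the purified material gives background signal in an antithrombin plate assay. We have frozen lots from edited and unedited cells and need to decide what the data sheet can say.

First, quantify 3-O-sulfated tetrasaccharides as well as disaccharides in both lots. Add carbon-13-labeled standards spanning several motifs, digest with heparin lyases I and II, derivatize with 2-aminoacridone, and run LC-MS/MS. Each amount equals the native-to-standard area ratio times the standard added.

Transcript tests and antithrombin can both miss surviving motifs. Limited evidence suggests that most of the total can persist, so a specific antibody could bind our control and be wrongly rejected.

List which structures were lost, retained or unmeasured. Until then, label the lot "HS3ST1-deficient, with no detectable antithrombin binding."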